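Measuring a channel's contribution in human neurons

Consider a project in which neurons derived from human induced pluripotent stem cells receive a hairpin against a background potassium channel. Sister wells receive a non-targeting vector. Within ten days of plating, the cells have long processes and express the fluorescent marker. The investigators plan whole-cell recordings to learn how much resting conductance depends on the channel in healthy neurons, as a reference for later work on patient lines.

Begin by finding when the cells become electrically stable. Processes and fluorescence do not establish this. If the conductance under study is still developing, there is little for a hairpin to remove, and an important channel can appear dispensable. Sister wells control for age, and capacitance normalisation controls for size, but neither can recover the undeveloped effect.

Mouse cerebellar granule neurons illustrate the problem. They are still changing at days 8–10 and stabilise at about two weeks, when DPP6 knockdown alters conductance much more, so they are best recorded at days 14–18. The evidence is limited and does not separate maturation from longer hairpin exposure. Those dates should not be transferred to human neurons, which often take many weeks to mature.

1. Pilot control and knockdown cells at several ages, counted from plating. Look for strong repetitive firing in controls without sodium channel blockers, and continue until resting potential and input resistance stop trending.

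2. Fix a window on that plateau before the main comparison. Plan feeding and spare coverslips backwards from it. If more cells are needed, add differentiations instead of recording earlier.

3. Confirm maturity in each batch of controls, and interleave conditions within the window.

4. Apply small steps near rest and calculate G = ΔI/ΔV. Record capacitance, resting potential and threshold current as well.

5. Examine the phenotype. Losing a resting potassium conductance should depolarise cells and raise input resistance. Check that capacitance is unchanged, and estimate the remaining conductance from your own cells, since effective hairpins may tie near that floor.

6. Test specificity. The control-minus-knockdown current should reverse near the potassium equilibrium potential, sensitivity to the channel's blockers should fall, and a hairpin-resistant construct should restore resting properties. Judge any acid block by conductance, because low pH also blocks sodium channels.

If the question is how the channel's role develops, sample across ages instead of choosing one window.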